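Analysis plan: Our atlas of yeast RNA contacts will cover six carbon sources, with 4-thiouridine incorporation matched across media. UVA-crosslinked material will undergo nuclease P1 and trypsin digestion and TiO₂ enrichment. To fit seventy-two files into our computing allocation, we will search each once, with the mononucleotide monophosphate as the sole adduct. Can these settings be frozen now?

Reviewer's comment: Unequal labelling would be the standard criticism, but you are matching incorporation.

However, you are compiling an inventory through a filter that admits one chemical variant, and whatever differs from it will appear not to exist. Supposedly universal influenza primers miss many virus-rich pig samples, probably because they fit bird lineages better. With your mass setting acting as the primer, the atlas would have gaps that no replicate could expose.

The form you have chosen may not even be the main one. P1 chemistry predicts one phosphate, but on the limited evidence available, a nucleotide bearing two can outnumber every other adduct. Protein phosphatase leaves it in first place, which argues against ordinary phosphopeptides as the explanation. Even the shortest list therefore needs both +385.9916 and +306.0253 Da. Try a broader list on a few files, retain these two and any others that match convincingly, and then freeze the settings.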